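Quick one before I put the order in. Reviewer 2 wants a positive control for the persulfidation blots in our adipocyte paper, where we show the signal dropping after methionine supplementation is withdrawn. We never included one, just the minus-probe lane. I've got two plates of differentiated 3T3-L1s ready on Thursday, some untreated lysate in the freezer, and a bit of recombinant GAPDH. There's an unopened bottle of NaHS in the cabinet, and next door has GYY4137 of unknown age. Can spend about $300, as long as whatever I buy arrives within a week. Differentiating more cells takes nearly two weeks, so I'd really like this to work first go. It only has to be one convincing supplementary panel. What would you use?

I'd buy sodium tetrasulfide (Na₂S₄) and use it to treat adipocyte lysate, with a DTT reversal lane. Polysulfide persulfidates reduced cysteines directly, whereas NaHS depends on oxidized thiols or polysulfide contaminants. A small pack should fit your budget, but confirm the delivery date. Skip the old GYY4137, which releases sulfide slowly even when fresh.

Rehearse on the frozen lysate, provided it contains no reductant or thiol blocker:

- Dissolve the Na₂S₄ in degassed buffer just before use, working in a fume hood.
- Treat 100 µg aliquots with 0, 50 and 200 µM for 15 minutes at 37°C.
- Desalt, then give half of each treated sample 10 mM DTT for 30 minutes and desalt again, since leftover donor or DTT consumes the blocker.
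- Block and label exactly as in the paper.

On Thursday, repeat the best dose with fresh lysate from one plate, keeping the other in reserve. Show untreated, treated, treated plus DTT and minus-probe lanes with a total protein stain. Take a short exposure too, as the positive lane may saturate.

If the lysate smears, the same treatment on 1 to 2 µg of prereduced, desalted GAPDH should give a clean band. If the order is late, try fresh NaHS at 0.5 to 1 mM for 30 minutes on the frozen lysate first. Don't stake both plates on a brief NaHS pulse in live cells, which may give no detectable rise. Results vary between labs, so you'd need to check it against vehicle in a spare culture.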